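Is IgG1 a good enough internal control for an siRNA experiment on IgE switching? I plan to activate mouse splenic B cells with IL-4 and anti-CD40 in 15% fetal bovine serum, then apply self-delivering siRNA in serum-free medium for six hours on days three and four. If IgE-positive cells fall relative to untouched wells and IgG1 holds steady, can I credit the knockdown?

No, because your delivery conditions produce that pattern without any siRNA. Serum supplies glucocorticoid activity that helps these cells switch to IgE, so two 6-hour absences lower IgE while hardly affecting IgG1.

Include 2% B-27 in both delivery periods, which fully restores IgE switching. If your reagent cannot tolerate added protein, use corticosterone or dexamethasone at 100 ng/mL instead. Keep both stimuli present, and wash the cells back into serum medium afterward. Judge the knockdown against non-targeting siRNA wells given exactly the same medium changes and supplement.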